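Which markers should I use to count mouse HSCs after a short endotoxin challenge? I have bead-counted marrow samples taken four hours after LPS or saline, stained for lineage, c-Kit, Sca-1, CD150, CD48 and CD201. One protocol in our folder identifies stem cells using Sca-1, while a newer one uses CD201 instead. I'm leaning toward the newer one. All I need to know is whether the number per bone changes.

Keep Sca-1, and count Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells identically in both arms. By four hours, LPS has pushed CD201 down on HSCs, so the newer protocol would show depletion even if every cell remained. Present CD201 percentage and brightness within that population as separate results.

The conventional total should stay about level this early. That has only narrow support (C57BL/6, 35 μg intraperitoneally), so check your Sca-1 and c-Kit histograms for shifts, and run a pilot time course if your conditions differ.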